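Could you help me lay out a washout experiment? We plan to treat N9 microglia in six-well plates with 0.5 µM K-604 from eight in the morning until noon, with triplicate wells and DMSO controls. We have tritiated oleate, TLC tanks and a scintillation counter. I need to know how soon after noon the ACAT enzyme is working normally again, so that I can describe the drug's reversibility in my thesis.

Order radiolabeled oleoyl-CoA, because you should assay lysates in cholesterol-rich mixed micelles. With your oleate, living N9 cells will esterify well above the DMSO controls once K-604 is gone, and that curve won't tell you when the enzyme itself is back to normal.

Harvest unwashed triplicates of both groups at noon. Give all other wells the same washes, and harvest at 12:30, 1:00 and 2:00. That makes 24 wells, or four plates.

Dissolve each monolayer in 75 µL of 2.5% CHAPS, 1 M KCl, 50 mM Tris and 1 mM EDTA with protease inhibitors. Transfer 10 µL into 100 µL of micelles containing 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. React with the oleoyl-CoA at 37°C for ten minutes, extract in 2:1 chloroform:methanol, and count cholesteryl ester from the TLC plate.

The noon samples will still show inhibition despite this handling, and you should see control levels at around 1:00. For the thesis, plot activity per milligram of protein as a percentage of the DMSO wells from the same harvest.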